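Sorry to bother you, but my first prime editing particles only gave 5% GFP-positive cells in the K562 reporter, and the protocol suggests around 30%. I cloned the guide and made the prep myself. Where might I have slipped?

My best bet is a weak prep, which is common on a first attempt. Run a threefold dose series beside a colleague's working batch, reading GFP at 72 hours.

- If only yours is weak but improves with dose, suspect production. Use healthy producers, check plasmid ratios and aim for over 80% transfection. Harvest at 48 hours, use a 0.45 µm PES filter, resuspend gently and avoid refreezing.
- If yours stays low, suspect the guide. Sequence the whole cassette, including the extension, and pick another colony if it's wrong. An extra 5′ G added for U6 can weaken some guides in particles, so if yours has one, try the native 20-nucleotide spacer alongside it.
- If both are weak, thaw fresh reporter cells and check cell number and gating.

If you can't borrow particles, prepare a validated guide alongside yours. Meanwhile, fewer cells in a smaller volume may get more from this batch.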